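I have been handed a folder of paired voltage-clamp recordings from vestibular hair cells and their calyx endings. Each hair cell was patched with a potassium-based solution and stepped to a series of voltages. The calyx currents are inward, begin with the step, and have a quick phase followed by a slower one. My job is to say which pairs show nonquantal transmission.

Ordinarily I would accept any graded, time-locked response, but a pipette that has lost its seal ejects K+ during depolarization and can produce both phases itself. So I first need the presynaptic current from those very sweeps, without leak subtraction. Does it still show membrane capacity transients and voltage-gated currents? If it is merely ohmic, I will drop those sweeps. I will also look for symmetric on/off calyx jumps and a slow time constant within about 10% of the calyx's own +10 mV step response. Both point to artifact.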